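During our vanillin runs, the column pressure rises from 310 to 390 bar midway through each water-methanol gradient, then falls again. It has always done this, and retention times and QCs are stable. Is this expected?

Yes, this is expected. Water and methanol mixtures are more viscous than either solvent alone, with a maximum at roughly 40 to 50% methanol. Pressure follows viscosity, so it climbs as the gradient passes through that range and falls as the methanol increases further. With stable retention times and QCs, there is nothing to fix.

Just check that 390 bar sits comfortably within the ratings of both your column and pump. On a 600 bar or UHPLC system with a suitable column, carry on. On a 400 bar system, slight column ageing could trip the cutoff mid-sequence. In that case, raising the column temperature by 5 to 10 °C or lowering the flow by about 10% will give you headroom, though you would need to recheck retention and resolution.

It is worth saving a pressure trace from a good run as a reference. If the whole curve later creeps up by 10 to 15%, check the guard column or inlet filter first.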